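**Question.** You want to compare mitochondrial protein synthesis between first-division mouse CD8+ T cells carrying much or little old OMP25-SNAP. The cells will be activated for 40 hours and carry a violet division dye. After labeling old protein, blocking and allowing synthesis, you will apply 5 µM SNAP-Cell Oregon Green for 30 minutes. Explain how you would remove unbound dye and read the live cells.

**Model answer.** The experiment uses a stock of material to estimate its rate of supply. Stocks also reflect losses, so groups with equal supply diverge if one loses material faster. Amyloid-treated microglia illustrate this: a line releasing more cytochrome c from its mitochondria can hold less in its cytosol, probably because it sheds more in vesicles.

Here the loss is through mitophagy, which is known to remove new label fastest in cells with little old label. The conventional 30-minute washout at 37°C would therefore understate their synthesis in particular, even with identical timing for every tube.

I would omit that rest, wash two or three times in cold buffer with five-minute spins at 4°C, and acquire at once from ice. Tagged cells must clearly exceed tag-negative and freshly blocked controls, or I would add washes or reduce the dye. This first reading is the best estimate of synthesis. Later warm readings measure degradation, which I would check in aliquots given 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes.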